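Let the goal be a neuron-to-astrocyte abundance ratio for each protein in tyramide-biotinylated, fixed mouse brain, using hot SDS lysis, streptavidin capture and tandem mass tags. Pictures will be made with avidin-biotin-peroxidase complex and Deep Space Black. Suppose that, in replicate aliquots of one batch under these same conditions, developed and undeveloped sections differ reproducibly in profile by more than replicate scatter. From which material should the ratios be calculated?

Most people would use unstained pools and photograph spares, and here that is correct. This habit can waste replicates when stained tissue is rejected on suspicion alone, but your aliquots already show a shift.

Write a protein's log signal as y = m + d + e, where m is its unstained group mean, d is the staining shift and e is noise. Staining a fraction p of replicates moves their average by p × d. Using only unstained replicates makes p zero.

Stain only spares, and calculate each log ratio as the unstained neuron mean minus the unstained astrocyte mean.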